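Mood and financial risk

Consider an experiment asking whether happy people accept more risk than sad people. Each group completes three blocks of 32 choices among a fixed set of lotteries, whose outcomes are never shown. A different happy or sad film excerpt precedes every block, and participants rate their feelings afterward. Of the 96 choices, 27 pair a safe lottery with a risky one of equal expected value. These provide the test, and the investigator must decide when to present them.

All 27 belong in the opening block, alongside five necessary fillers. The group contrast in that block should be preregistered as the primary result, with secondary choices postponed.

Presenting nine per block would work if every excerpt renewed the behavioral effect. However, reported feelings can respond fully to each film even as the effect on choice falls steeply. Averaging then mixes informative early trials with weak later ones.

The surviving fraction is R = Σ w_b × λ^(b−1), where w_b is block b's share of the test trials and λ is the retention per block. For planning values of λ from 0.45 to 0.7, equal thirds leave R between 0.55 and 0.73. Because sample size varies roughly as 1/R², this arrangement demands about two to three times as many participants for the same 27 choices.

The decline rests on limited evidence, and its cause is unknown. To check it, distribute test pairs across blocks in a pilot and plot the group difference in risky choices. Versions that reveal lottery outcomes may behave differently, since effects can accumulate through learning.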